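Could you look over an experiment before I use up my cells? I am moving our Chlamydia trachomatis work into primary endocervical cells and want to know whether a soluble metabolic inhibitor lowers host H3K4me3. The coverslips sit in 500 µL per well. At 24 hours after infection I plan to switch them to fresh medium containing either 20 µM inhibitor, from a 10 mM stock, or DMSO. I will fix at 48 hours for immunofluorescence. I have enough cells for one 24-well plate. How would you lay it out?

I would drop the switch to fresh medium. In infected HeLa cells, feeding at 24 hours partly suppresses hypermethylation at 48 hours. Your DMSO comparison would be fair, but the inhibitor could have less signal to reduce, and nothing on the plate would tell you. Primary cells may behave differently, so build in a check.

1. Assign triplicates of inhibitor, DMSO, untouched, and fresh medium alone, both infected and mock-infected.
2. Calculate the addition as well volume × final concentration / (stock concentration − final concentration), which gives 1.0 µL.
3. Take about 100 µL from the well, mix in stock or DMSO, return it, and rock.
4. Mask the DAPI-positive inclusions. Report nuclear intensities and the percentage above twice the matching uninfected mean.

Look first for hypermethylation in untouched infected wells. Comparing them with fed wells shows what feeding costs, and comparing them with DMSO wells shows whether dosing preserved the signal. Then judge inhibitor against DMSO. Measure inclusion fluorescence too, since slower bacterial growth can lower the mark indirectly.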